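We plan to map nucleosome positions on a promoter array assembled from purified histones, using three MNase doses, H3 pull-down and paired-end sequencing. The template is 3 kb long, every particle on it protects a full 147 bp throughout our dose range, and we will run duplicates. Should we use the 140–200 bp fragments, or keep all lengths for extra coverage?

A size window always raises the question of whether real cases fall outside it. Trimming a blot can likewise hide claudin-23, which sometimes runs far above its expected position.

For that kind of loss, though, some true cases must fail the rule. In cellular chromatin, fragile nucleosomes do: light digestion cuts them below 140 bp, and finding them takes a separately normalized short-fragment track that fades with dose. All your particles protect full-length DNA at every dose, so there is no such class to lose.

Use the 140–200 bp fragments. Pool them across digests and call positions from their midpoints, as usual.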